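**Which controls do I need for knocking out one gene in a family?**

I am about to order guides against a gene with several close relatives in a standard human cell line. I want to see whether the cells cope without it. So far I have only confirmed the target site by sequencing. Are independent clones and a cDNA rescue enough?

**Best answer**

First measure your target and every paralog in your own parental cells by RT-PCR and immunoblot, beside a line known to express them. Clones and rescue share the parent's background, so they cannot flag a silent gene. Wild-type HAP1 can lack FASTKD2, for example, though labs disagree, which is why you should check. In such cells, deleting that gene removes nothing, and deleting a relative leaves two missing. If a member is absent, supply it or switch lines. After editing, blot the family again, because one loss can push another member down or up.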